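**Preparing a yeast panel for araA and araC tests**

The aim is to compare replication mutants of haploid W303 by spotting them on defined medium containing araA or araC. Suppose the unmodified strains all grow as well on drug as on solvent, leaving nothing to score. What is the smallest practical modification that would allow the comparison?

**Cause:** Ordinary yeast has too little kinase activity to convert these compounds to their active forms. It is tempting to blame entry and install hENT1, as for BrdU labelling, but the cells admit enough drug unaided.

**Fix:** Integrate human adenosine kinase (ADK) and human deoxycytidine kinase (DCK), for example as one construct at LEU2. This makes W303 sensitive to both drugs on defined medium without thiamine. Supply all required nutrients, including adenine for ade2 strains. Blot for both enzymes across the panel so that uneven expression is not mistaken for a replication defect.

**Setting the dose:** Concentrations from strains that also have hENT1 and thymidine kinase are not established for this simpler design. Titrate each drug over about 10–400 μM beside a DMSO plate, using threefold dilutions of a strain without transgenes, the kinase-bearing parent and its Pol δ proofreading mutant. Allow five days.

If parent and mutant look alike throughout, check kinase expression, then try hENT1 and titrate again. Otherwise, adopt a dose at which the parent grows and the mutant struggles, and add a higher dose for faint phenotypes.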